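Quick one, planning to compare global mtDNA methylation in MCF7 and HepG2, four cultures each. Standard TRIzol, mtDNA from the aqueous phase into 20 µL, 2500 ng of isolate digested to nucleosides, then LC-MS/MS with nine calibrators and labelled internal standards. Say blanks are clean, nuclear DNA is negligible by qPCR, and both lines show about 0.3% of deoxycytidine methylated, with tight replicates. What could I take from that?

TRIzol sends most DNA to the interphase and organic layer, so the first question is whether the aqueous mtDNA is representative. Partitioning depends mainly on size, topology, bound protein and pH. At 0.3%, a genome containing roughly 7,400 cytosines carries only about 22 methyl groups, with no change in charge. Appreciable sorting by methylation is therefore implausible.

The 2500 ng will be mostly RNA. However, cytidine and methylcytidine are 16 Da heavier than their deoxy counterparts, and the result is a ratio of deoxynucleosides. RNA thus reduces the DNA input without entering the calculation, which is acceptable while 5mdC remains within the calibrated range.

Nuclear DNA, at roughly 4% methylation, would explain the whole signal if it made up about 7.5% of DNA mass. Negligible contamination excludes this, provided the qPCR result is expressed by mass, since one haploid nuclear genome weighs as much as roughly 190,000 mitochondrial genomes.

On that basis, both lines have similarly low global mtDNA methylation, about three cytosines per thousand, with no difference resolved under these conditions. This average does not reveal where the marks lie, whether the lines share a pattern, or whether the methylation has any function.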